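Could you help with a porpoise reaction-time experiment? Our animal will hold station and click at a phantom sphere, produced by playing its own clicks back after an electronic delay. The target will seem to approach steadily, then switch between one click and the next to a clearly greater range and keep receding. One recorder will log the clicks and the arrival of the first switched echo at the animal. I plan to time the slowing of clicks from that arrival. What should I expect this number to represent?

A physical target must gather speed before it outruns a pursuer, so its first movement, first echo change and range reversal need not coincide. With a sphere on a slack line, limited evidence suggests that an onboard accelerometer can lead the reversal by about 100 ms. On such rigs, the starting point can greatly alter the latency.

Your target is electronic and switches between clicks. It has no line to tighten and no mass to accelerate. The first altered echo is also the first to show an increased range, and you log its arrival directly. Expect your number to represent the delay from the first available cue to the change in clicking.

1. Set time zero at the arrival of the first switched echo on each trial, as you intended.

2. Detect the outgoing clicks and calculate successive inter-click intervals. Check that playback echoes have not been counted as clicks.

3. Include trials in which the approach continues without a switch, and give them a time zero at the equivalent point. These show how often clicking slows anyway.

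4. Divide the 500 ms on either side of zero into 50 ms bins. In each, calculate the proportion of interval changes that are positive, meaning that clicking is slowing.

5. Estimate chance. If the animal is buzzing, make 1,000 random trial pairings, applying one trial's delay from buzz start to time zero to the other's buzz. If it isn't, use the trials without a switch as your baseline.

6. Take as the response the first bin in which more than 95% of observed proportions exceed the chance values. Give the bin width with your result, since it limits your resolution.

Go ahead with your plan, and report a single latency from the first switched echo.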